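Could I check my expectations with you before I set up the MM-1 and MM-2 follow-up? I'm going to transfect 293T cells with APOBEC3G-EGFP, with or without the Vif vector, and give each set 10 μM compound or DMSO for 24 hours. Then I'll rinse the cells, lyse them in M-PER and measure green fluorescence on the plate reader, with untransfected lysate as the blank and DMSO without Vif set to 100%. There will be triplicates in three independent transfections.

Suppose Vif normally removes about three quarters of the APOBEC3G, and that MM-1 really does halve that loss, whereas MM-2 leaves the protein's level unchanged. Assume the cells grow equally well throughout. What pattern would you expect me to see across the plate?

Let's see, with equal growth, fluorescence should track the amount of APOBEC3G-EGFP. Vif removes three quarters, which leaves 25%. Halving that loss means losing 37.5 points instead of 75, so MM-1 brings you up to 62.5%.

Could either compound glow green and mimic rescue? It would have to be a good fluorophore at EGFP's wavelengths and stay in the cells in quantity. You're removing the 10 μM medium, rinsing, and diluting what remains into lysis buffer, so it's unlikely to compete with overexpressed EGFP. You also have each compound without Vif, where added fluorescence would show up as a reading above 100%. I'm happy with the design as it is.

So without Vif, I'd expect DMSO, MM-1 and MM-2 all to read about 100%. With Vif, expect about 25% for DMSO, 60 to 65% for MM-1 and 25% for MM-2. Allowing for some scatter between transfections, MM-1 should stand out at roughly 2.5 times the Vif-plus-DMSO signal.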